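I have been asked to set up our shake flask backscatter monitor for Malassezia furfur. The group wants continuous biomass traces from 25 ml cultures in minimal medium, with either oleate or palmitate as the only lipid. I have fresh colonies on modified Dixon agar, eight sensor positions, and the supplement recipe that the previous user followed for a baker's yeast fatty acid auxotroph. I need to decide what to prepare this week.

The recipe disperses its fatty acids in Brij-58, and that has to change. Brij suits Saccharomyces synthase mutants, but lipid-starved M. furfur will not grow in it, even with 1 mM oleate or palmitate. A larger vessel and a different sensor give me no reason to expect otherwise. I will use Tergitol NP-40 (not Nonidet P-40), which allows efficient growth on both acids and none by itself.

Backscatter would also register growth on leftover Dixon lipid. I will therefore suspend the colonies in plain water, then shake about 5 million cells per ml for three days at 33°C in minimal medium free of lipid and detergent.

Each flask gets 20 ml of medium, 2.5 ml of starved cells and 2.5 ml of warmed, filtered 10 mM fatty acid in 10% Tergitol. That gives 1 mM acid in 1% carrier. I will record for 72 hours at 33°C alongside a Tergitol-only culture and cell-free blanks, since palmitate aggregates scatter light too.

Few strains have been examined, so my first run will compare both carriers with and without palmitate.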